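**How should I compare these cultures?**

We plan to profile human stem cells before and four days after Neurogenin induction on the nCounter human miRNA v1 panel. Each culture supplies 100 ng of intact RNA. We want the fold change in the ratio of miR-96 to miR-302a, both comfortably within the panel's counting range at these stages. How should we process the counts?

**Best answer**

Unequal cell numbers would be the usual concern, but you load equal RNA.

More interesting is that one assay is reading a mixture of sequences. Uneven recovery can hide members and exaggerate the portions left to the rest. Short-read assemblies of GC-rich bacteria similarly omit whole gene clusters, possibly through library bias or collapsed repeats. Your panel can miss miR-124 even when qRT-PCR indicates that it dominates induced neurons, so a composition study needs qPCR for that expected species, scaled to well-measured miRNAs, and recalculated shares.

For the omission to matter, however, your answer must involve miR-124 or the total. Yours involves neither. Any inflation of shares multiplies numerator and denominator equally.

Process the counts normally. Normalise to the positive controls, divide miR-96 by miR-302a in each lane, and divide each culture's day 4 ratio by its starting ratio. Summarise the replicates on a log scale, with no added qPCR.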